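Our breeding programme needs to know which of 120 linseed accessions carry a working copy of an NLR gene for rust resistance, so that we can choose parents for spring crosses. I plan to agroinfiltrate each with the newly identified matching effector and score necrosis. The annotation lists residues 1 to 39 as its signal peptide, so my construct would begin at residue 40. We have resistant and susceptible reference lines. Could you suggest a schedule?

That 39-residue signal peptide is suspiciously long. If the annotation overshoots even slightly, your construct may go unrecognised and good parents will look susceptible. The intact protein could work well, but some effectors fail in that form too.

Schedule a pilot first. Get the entire coding sequence, and compare it in one vector with versions lacking 20, 26, 32 and 39 residues, each supplied with a start codon. These spacings rest on limited evidence, so let your reference lines decide. Screen the accessions with a version that consistently produces necrosis only in the resistant line.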